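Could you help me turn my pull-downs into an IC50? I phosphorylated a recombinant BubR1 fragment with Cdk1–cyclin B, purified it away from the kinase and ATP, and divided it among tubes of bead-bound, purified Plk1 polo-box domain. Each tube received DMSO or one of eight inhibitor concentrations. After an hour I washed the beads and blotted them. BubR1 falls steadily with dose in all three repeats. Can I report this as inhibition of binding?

Yes, BubR1 is a suitable readout here. It can mislead when living mitotic cells are treated, because inhibiting Plk1 probably lowers Cdk1 activity and erodes BubR1's docking phosphorylation. You phosphorylated one batch beforehand and removed the kinase and ATP. Your purified mixture has no enzymes to change that priming, so the ordinary analysis applies.

1. Subtract the signal on beads lacking the domain, then divide BubR1 by the polo-box protein recovered in each lane.
2. Divide each ratio by the DMSO ratio from the same repeat. One minus that value is the fractional inhibition.
3. Fit inhibition against log concentration for each repeat, and report the IC50 with its spread.

Make sure the bands lie in the detector's linear range, DMSO is matched, and the doses reach both plateaus. State your protein concentrations, since the IC50 depends on them.

Should you move on to treating cells, test for indirect loss with a compound-resistant Plk1 bait, as reports of that effect are mixed. Your present data can be fitted as they are.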